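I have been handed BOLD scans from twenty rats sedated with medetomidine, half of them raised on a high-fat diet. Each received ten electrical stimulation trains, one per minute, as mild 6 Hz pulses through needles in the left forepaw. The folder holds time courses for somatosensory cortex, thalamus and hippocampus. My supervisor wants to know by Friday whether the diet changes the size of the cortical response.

I will average each rat's cortical responses, expressed as percent change from the preceding baseline, and compare diets using every animal.

Would pooling hide anything? It can when high-frequency trains drive a hippocampal pathway. About half of those sessions show a prolonged first hippocampal response, probably from afterdischarges, and respond differently even to late trains, so they need sorting before averaging. These rats received mild forepaw pulses, which do not provoke hippocampal afterdischarges. I have no reason to split them, and Welch's t-test on one value per rat will do.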